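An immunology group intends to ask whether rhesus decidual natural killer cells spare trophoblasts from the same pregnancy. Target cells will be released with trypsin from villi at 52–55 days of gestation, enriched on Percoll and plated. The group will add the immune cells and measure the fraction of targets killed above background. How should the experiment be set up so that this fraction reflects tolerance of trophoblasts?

Digest the villi eight times and make the targets from rounds 4–8 alone. The reason follows from how a killing score arises.

Let p be the share of targets that are cytokeratin 7 (CK7)-positive, vimentin-negative trophoblasts. If a fraction a of these is killed, along with a fraction b of the remainder, then observed killing is K = pa + (1 − p)b. The group wants a, and K departs from it by (1 − p)(b − a). Since b is unknown, p must be high.

For plated cells from rounds 1–3, p is around 0.4, so most of the targets fall outside the intended population. For rounds 4–8, it is above 0.9, which holds the discrepancy below ten percentage points.

Ending digestion early seems a sensible guard against stroma, but vimentin-only cells are close to 1% in both cultures. The early remainder consists mainly of cells with both markers. Whether they are trophoblasts is an open question, so their death or survival cannot be interpreted. They also pass a CK7-only test, which means that measuring p takes both stains.

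The procedure is therefore as follows:

1. Mince the villi and rinse in PBS. Perform every digest at 37 °C, removing the supernatant before adding fresh trypsin.
2. Without agitation, give 10 min at 0.1%, followed by 10 min at 0.2%.
3. With agitation, give six 30 min rounds at 0.2%, saving the final five.
4. For one serviceable cleanup, bring to 10% serum, pellet (1000 rpm, 5 min, 4 °C) and resuspend in medium. Strain through four gauze layers and two nylon mesh layers, then pellet again.
5. Centrifuge on 30%/65% Percoll steps (1600 rpm, 20 min). No g-forces are specified, so check that your rotor produces a band.
6. Wash the interface cells and plate on collagen. At 24 h, stain a parallel well for CK7, vimentin and nuclei to obtain p.

Add the natural killer cells to these late-round cultures, and report p beside each killing score.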